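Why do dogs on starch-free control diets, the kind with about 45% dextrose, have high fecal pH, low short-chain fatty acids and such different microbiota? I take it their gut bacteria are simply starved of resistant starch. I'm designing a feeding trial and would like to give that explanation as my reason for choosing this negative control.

Test that control for tolerance before adopting it. It gives dogs diarrhea, with reduced intake and weight loss. The favored explanation is that dextrose pulls water into the gut and the diarrhea then changes the feces, but that is an inference. Bacteria going short of both fiber and resistant starch remains a possibility. Resistant starch alone is less persuasive, since versions of a corn recipe with fourfold differences in it give similar total short-chain fatty acids and microbiota. Reports vary across labs, so check by comparing several levels, assayed in your finished foods.

Feed a few dogs the control for up to two weeks, tracking stools, fecal dry matter, intake and weight against their regular diet. You want stool scores of 3.5–4, where 1 is liquid and 5 is hard. Stop if they keep falling below 3 or if intake and weight drop. Replacing the dextrose with pregelatinized starch may or may not solve it, so repeat the pilot after that change. Use whichever control passes, and draw your conclusions only from diets the dogs tolerate.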